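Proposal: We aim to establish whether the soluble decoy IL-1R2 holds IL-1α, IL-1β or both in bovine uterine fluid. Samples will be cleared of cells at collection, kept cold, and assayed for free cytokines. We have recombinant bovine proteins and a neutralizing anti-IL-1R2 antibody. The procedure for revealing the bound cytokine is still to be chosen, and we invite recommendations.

Review: Endotoxin in the reagents might ordinarily induce fresh cytokine, but these samples contain no cells to respond.

Using your antibody would mean inferring occupancy from eviction. That inference is fair only to occupants that actually leave, since those that remain add nothing to the signal. Should either cytokine resist, you would understate its pool and might wrongly call the decoy selective for the other. For IL-1R2 this is conjecture, based on the unexplained behaviour of one anti-FLT-1 antibody.

An antibody can neutralize a receptor yet free just one of two ligands with overlapping sites, so let a displacement test choose your procedure. Load immobilized IL-1R2 with each cytokine separately for two hours, starting at 2 ng/ml and adjusting for a clear, unsaturated signal. Only then add titrated antibody or isotype for six hours, maintaining the cytokine concentration. Wash and measure what remains. Use antibody release where retention falls against isotype, and assay the complexes directly where it does not.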